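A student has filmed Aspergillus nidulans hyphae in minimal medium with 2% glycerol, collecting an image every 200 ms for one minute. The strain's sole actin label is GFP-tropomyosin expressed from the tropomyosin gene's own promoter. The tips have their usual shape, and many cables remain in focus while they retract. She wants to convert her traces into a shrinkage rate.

Each frame supplies a length, so a cable shortening over n frame intervals has a shrinkage rate of (starting length − final length)/(n × 0.2 s). This reflects normal behavior provided the label leaves turnover alone. That condition fails with alcA-driven Lifeact on glycerol, where excess probe stabilizes cables and expression should be lowered with 2% threonine plus 0.01% glucose. Here the cells contain no Lifeact, and alcA does not control the label, so that adjustment has no purpose. She should apply the formula to each uninterrupted retraction in her existing movies and average the rates.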